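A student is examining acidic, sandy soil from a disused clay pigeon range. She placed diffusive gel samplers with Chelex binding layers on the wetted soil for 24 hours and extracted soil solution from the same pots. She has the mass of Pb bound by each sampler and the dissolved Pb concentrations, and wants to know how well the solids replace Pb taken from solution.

Accumulated Pb reflects native resupply provided the sampler only removes metal. That condition can fail with TK100 resin, which releases protons and can apparently mobilize sorbed Pb. These samplers contain Chelex, so the ordinary derivation holds.

Flux through a layer of thickness Δg is D·cDGT/Δg, where D is the diffusion coefficient and cDGT is the mean concentration at the face. Multiplying by area A and time t gives bound mass M, so cDGT = MΔg/(DAt). She should report R = cDGT/csolution, reading values near 1 as sustained resupply and near 0.2 as limited.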